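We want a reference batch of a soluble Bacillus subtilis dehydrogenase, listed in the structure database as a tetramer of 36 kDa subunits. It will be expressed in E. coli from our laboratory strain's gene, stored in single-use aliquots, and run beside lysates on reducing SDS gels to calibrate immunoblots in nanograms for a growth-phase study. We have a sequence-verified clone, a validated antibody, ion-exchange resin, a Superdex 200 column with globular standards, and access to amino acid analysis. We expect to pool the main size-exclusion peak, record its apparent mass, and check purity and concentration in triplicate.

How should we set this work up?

The quantity this standard has to deliver is a known mass of the 36 kDa chain. A tetramer should elute near 144 kDa, well within the range of Superdex 200, but shape or partial dissociation could move the peak, and the database assembly may not hold in your buffer. That would hardly affect the calibration. Reducing SDS gels turn both standard and lysate protein into subunits, so ten nanograms gives the same signal whether it began as dimers or tetramers. Establishing the oligomeric state more rigorously would buy nothing here.

Contamination matters more directly, because amino acid analysis counts all protein. An abundant host enzyme such as glyceraldehyde-3-phosphate dehydrogenase has similar subunit and native sizes and could hide in the band. With decent overexpression, though, your protein should outnumber it roughly tenfold or more before ion exchange. The likely residue is a few percent, small beside the 10 to 20% scatter typical of immunoblots. It also would not distort the relative changes between growth phases.

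Differences in antibody recognition seem unlikely, since the gene comes from your own strain, the clone is verified and both proteins will be denatured. Loss of enzyme activity in storage is similarly harmless, and single-use aliquots limit precipitation from repeated thawing. Supply is generous, as one milligram provides ten thousand standard curves at 100 ng each. Adsorption to tubes could remove a noticeable share at a few nanograms per microliter, but should be negligible at the ordinary concentration of a purified pool.

Set it up as you propose. Run ion exchange followed by Superdex 200, pool the main peak and record its mass as apparent. Check purity and concentration in triplicate, using amino acid analysis to assign the value, then freeze the pool in single-use aliquots for dilution into sample buffer.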